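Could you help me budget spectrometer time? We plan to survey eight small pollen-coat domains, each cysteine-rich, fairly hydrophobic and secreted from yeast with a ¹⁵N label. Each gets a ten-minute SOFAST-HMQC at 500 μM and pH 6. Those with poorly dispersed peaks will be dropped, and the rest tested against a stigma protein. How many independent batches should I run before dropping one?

Before counting batches, notice that every one would test an oily molecule at the same heavy loading. The response of such molecules sometimes falls as their amount rises, and replicates will faithfully repeat the false negative. A greasy antibacterial peptide can clear bacteria around an agar well at a small dose and leave no zone at a large one, for reasons still unknown.

Your equivalent of the blank well is a bunched spectrum, and here a mechanism is known. When folded domains aggregate, their rigid residues become too broad to see while floppy ones remain. I can only suspect this of your proteins, but it would make you drop folded candidates.

Spend the repeat time on changed conditions. Rerun each poor sample at about 20 μM, stepping CHAPS up to about 10 mM with pH and temperature fixed. Allow long sessions, since halving concentration takes four times the scans for equal sensitivity. Keep any domain that gains many dispersed peaks. Also reserve detergent-free runs of labeled stigma protein with a slight excess of each unlabeled domain, because CHAPS might mask binding. Compare intensities and shifts against a nonbinding control.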